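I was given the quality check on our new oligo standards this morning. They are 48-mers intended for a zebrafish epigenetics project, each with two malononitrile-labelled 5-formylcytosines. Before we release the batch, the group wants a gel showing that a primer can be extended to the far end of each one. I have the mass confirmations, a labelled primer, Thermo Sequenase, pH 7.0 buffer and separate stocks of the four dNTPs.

My instinct is to add dATP, since this adduct is known for reading as T. That could make good oligos look defective. At this pH the enzyme accepts both A and G opposite the adduct, and A is what leaves it stuck. I want G to win at both sites, so I'll cut dATP to 37.5 µM and raise dGTP to 150 µM, with the other two at 75 µM.

The recipe has had little testing, so I'll run an equal-dNTP lane alongside and compare short with complete products. Some leftover pausing won't justify rejecting the batch.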